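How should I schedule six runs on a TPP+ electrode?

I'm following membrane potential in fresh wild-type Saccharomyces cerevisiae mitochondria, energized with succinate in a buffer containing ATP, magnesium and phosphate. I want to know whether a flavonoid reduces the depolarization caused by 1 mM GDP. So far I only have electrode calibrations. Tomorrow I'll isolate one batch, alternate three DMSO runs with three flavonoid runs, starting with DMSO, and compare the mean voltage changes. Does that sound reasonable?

Best answer: You could end up reporting that the flavonoid blocks over half the depolarization even if it does nothing. Nucleoside diphosphate kinase uses GDP and ATP to make ADP, whose phosphorylation lowers the potential. In a fresh batch, that effect can be large just once. Expect something over 20 mV from the opening aliquot, then only around 4 mV for hours. In respiration terms, stimulation falls from about 2.3-fold to about 1.25-fold. Your DMSO group would inherit the single large value, and shuffling the order only changes which group gets it.

Try this schedule instead.

1. Use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, with no phosphorylation inhibitors. Put ATP in before succinate to steady the baseline.
2. Give the opening aliquot GDP without any treatment, and commit now to reporting it on its own. Note the time since isolation for all runs.
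3. After 15–30 minutes, start DMSO runs. Calculate each depolarization as the potential before GDP minus the potential after it. Continue until two in a row match within your normal repeatability.
4. Now interleave DMSO and flavonoid in balanced order, and average only these runs. Let the scatter set the number, since three each may not resolve a change in a 4 mV signal.
5. Repeat DMSO to show that the level held.
6. If you doubt the small signal, add 1 mM ADP after GDP in an oxygen chamber, where respiration should reach roughly twice baseline. Oligomycin or carboxyatractyloside should abolish the GDP effect, but use them last, since residues can imitate the drop.

Don't replace steps 2 and 3 with a coffee break, because the effects of waiting and of run order have not been separated. The evidence is also limited to one lab and one strain at 1 mM GDP, so let your own DMSO runs tell you when to start.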